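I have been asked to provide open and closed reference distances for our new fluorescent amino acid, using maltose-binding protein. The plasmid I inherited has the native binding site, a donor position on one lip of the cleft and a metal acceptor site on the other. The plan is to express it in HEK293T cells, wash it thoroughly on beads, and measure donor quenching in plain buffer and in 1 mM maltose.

I cannot assume that plain buffer means open. From these cells, the protein can arrive closed, apparently holding a host ligand that survives washing and ion exchange. Maltose binds only with micromolar affinity, but that says nothing about how another ligand leaves. I will therefore introduce W340A to weaken the pocket. That raises the maltose Kd to about 280 µM, so I need 10 mM maltose for 97% occupancy. The evidence for carryover is thin, so I will titrate and require a saturable change of roughly the predicted size before calling anything open.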